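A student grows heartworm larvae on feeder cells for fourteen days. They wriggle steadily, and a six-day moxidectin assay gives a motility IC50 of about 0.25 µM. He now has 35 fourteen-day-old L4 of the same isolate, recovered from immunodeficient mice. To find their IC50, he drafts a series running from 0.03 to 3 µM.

How does such a low IC50 arise?

Culture keeps larvae motile without supporting normal development. The stunted worms are easily immobilised, probably because they are frail.

What would his draft series show?

It would probably show little paralysis, because mouse-reared larvae can need tens of micromolar. That estimate rests on thin evidence, so he should test both kinds together.

Which doses should he use?

He should extend two to three logs above the cultured IC50, using vehicle plus 0.3, 3, 10, 30, 60 and 100 µM, provided the drug stays dissolved.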